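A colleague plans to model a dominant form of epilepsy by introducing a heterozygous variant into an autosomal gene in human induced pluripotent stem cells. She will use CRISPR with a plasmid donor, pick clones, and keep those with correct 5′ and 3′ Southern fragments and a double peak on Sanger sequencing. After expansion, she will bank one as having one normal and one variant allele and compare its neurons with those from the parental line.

Add a copy count of the edited exon, performed on the expanded cells that will go into the bank.

The proposed screen cannot establish one normal copy and one variant copy. Southern fragments describe a short stretch of DNA, and a double peak also appears with two normal copies and one variant. Mouse ES cell knock-ins can pass this screen with a normal copy preserved in a large tandem duplication. The frequency in CRISPR-edited human cells is unknown, but the check costs little next to a neuronal differentiation.

She should run droplet digital PCR with a probe for each version of the exon, plus a reference on another autosome that is present in two copies in both lines. The target is the sum of the normal and variant concentrations. She then calculates 2 × (clone target/reference) ÷ (parental target/reference).

A clone with two copies in a 1:1 ratio can be banked as described. A clone with three copies, at two normal to one variant, should be retested on fresh DNA and replaced with another if the result holds.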